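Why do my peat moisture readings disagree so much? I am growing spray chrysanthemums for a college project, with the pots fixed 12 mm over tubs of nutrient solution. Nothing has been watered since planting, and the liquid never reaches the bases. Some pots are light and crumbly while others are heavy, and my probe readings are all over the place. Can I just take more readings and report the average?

Readings like these arise when some plants build their own wick. Until roots cross the gap, peat loses water and can sink below 30% by volume. Afterwards, surface tension may pull neighbouring roots into a strand that draws solution upward. Three roots can be enough to keep a pot above 70%. Averaging more readings would just blend the two conditions.

Peer under the pots with a torch, leaving them seated so that you do not create strands yourself. Tally those with no roots in the liquid, those with roots hanging apart, and those with a continuous wet bundle. Weigh peat from each kind before and after oven drying. Multiply the grams lost by 100 and divide by pot volume in cubic centimetres to get percent water.

Present the tally and moisture for each kind, along with gap and pot height. My percentages are rough guides with little data behind them, so test the explanation by teasing a few bundles apart. Those pots should dry compared with ones you leave alone.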